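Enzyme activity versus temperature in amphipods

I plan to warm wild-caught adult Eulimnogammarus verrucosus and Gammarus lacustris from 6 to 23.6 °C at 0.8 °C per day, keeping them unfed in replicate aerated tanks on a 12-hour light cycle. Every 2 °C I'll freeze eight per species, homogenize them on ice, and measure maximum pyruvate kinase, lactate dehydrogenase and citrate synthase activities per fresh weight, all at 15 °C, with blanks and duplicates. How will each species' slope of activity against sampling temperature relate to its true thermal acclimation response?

Maximum activity measured at a common 15 °C reflects how much working enzyme each gram of animal contains. That responds to nutrition as well as temperature. Your ramp lasts 22 days, so each warmer sample has also fasted longer, and warming speeds the depletion of reserves.

The slopes will therefore combine acclimation with starvation and time in captivity, and cannot be read as the true thermal response. Fasting commonly lowers metabolic enzyme activities, while water replacing tissue further reduces activity per fresh weight. The slopes will probably be too negative, which could mimic warm compensation or hide a real increase. The bias need not cancel between species, since they differ in size, reserves and metabolic rate. Blanks, duplicates and replicate tanks cannot separate these effects.

Feed the animals throughout, keep matching tanks of each species at 6 °C, and sample both on the same days. Then estimate acclimation from how the warmed animals diverge from those controls, expressing activity per unit protein as well as fresh weight.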